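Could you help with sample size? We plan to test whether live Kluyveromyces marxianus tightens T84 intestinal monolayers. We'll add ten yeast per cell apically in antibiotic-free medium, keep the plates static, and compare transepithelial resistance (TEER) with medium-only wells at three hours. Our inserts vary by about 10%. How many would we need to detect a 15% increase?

Before counting inserts, look at what your control leaves out: all of the added material. Such a comparison assigns the effects of merely being there to the function under test. In malaria parasites, a candidate gene-activating domain can seem to work because the DNA-binding protein carrying it turns on the reporter unaided.

Your yeast may also generate signal without tightening anything. On Caco-2 monolayers, various yeasts raise TEER for roughly six hours, perhaps by settling, even when junctions are opening. For your species and cell line that is only a suspicion, but replication would not remove such a bias.

Pilot 0.1 and 10 yeast per cell alongside an unrelated harmless yeast. A dose-dependent rise with both would suggest a nonspecific effect. Since early TEER alone can't be trusted to show tightening, include apical Lucifer Yellow at 1 mg/mL and follow its basal accumulation hourly for at least seven hours. Real tightening should reduce it relative to controls. Calculate your sample size from the variation in that flux, and save TEER for cell-free treatments.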